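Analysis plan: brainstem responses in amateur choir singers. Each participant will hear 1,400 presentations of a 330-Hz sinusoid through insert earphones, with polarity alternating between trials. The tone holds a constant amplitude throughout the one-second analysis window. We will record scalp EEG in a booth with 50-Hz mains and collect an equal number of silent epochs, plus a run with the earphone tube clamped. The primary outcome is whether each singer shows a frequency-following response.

A hasty tally would label singers without a significant peak as impaired, when their recordings may simply be noisy. With amplitude-modulated tones, it could also miss healthy listeners who respond only at a sideband, the carrier plus or minus the modulation rate. Our tone has constant amplitude and therefore no sidebands, so we will use the usual single test at 330 Hz.

We will average each polarity in the time domain, subtract the averages, and Fourier transform the one-second window without padding. Power at 330 Hz will be divided by the mean power of 20 neighboring bins, ten on each side. With locally flat noise, this ratio follows F(2, 40) under the null hypothesis, so values above 3.23 will count as responses at the 0.05 level. One target requires no correction.

The silent epochs will undergo the same analysis to estimate false positives, and the clamped run will test for stimulus leakage. Singers below threshold will be reported as "not detected" after review of their noise levels and trial counts.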